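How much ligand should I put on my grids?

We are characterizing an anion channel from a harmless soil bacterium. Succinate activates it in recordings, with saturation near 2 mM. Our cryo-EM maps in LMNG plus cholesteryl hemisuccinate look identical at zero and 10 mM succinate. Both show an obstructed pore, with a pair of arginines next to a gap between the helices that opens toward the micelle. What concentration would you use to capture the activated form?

Most people would raise the dose, then try nanodiscs. But cholesteryl hemisuccinate (CHS) carries its own succinate and is concentrated in the micelle, so it may outcompete even excess ligand. Its sterol could fill your gap while its head binds those arginines, leaving both samples plugged with lipid.

First repurify without CHS from extraction onward. Collect data with and without succinate, then classify on pore and lipid density without symmetry. This is an extrapolation from one malate channel, so let that comparison decide. If the structures stay unchanged, try membranes and voltage.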